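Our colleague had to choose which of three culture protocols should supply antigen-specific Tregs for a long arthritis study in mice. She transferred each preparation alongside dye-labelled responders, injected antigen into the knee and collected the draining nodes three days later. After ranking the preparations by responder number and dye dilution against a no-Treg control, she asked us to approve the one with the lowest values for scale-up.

This ranking could discard the best preparation. Antigen-specific Tregs appear to delay the departure of divided responders, so an effective batch may leave the node crowded with dye-dim cells. Before choosing, she should sample every arm on consecutive days, initially 3 through 5, and compare absolute responder numbers and dye profiles across node, spleen and joint. She should favour less division with lower counts across sites and no added death. Retention has only indirect support from one infection model, but a nodal excess alongside shortages elsewhere would point to it here.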